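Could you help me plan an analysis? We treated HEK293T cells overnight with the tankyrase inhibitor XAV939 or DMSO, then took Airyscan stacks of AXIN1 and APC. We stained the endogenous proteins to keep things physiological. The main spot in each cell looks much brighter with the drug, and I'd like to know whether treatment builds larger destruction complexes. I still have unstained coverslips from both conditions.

Normally you would size every double-positive spot, but that could include a viral-protein aggregate. Your cells' adenoviral E1B-55k collects AXIN1, APC, DVL2 and tankyrase without overexpression, typically in one 1–4 µm perinuclear body, where tankyrase inhibition brightens AXIN1.

Not every lab sees this, and position isn't diagnostic, so co-stain your spare coverslips for E1B-55k. Build a hole-filled 3D mask and measure the drug response separately for overlapping objects, other foci and diffuse signal. Claim larger complexes only if the effect survives E1B-55k knockdown and appears in cells lacking that protein.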